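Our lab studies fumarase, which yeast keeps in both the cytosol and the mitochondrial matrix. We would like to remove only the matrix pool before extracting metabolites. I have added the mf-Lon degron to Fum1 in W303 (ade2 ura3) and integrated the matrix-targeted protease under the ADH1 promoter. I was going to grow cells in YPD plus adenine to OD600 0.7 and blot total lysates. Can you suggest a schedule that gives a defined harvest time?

In ade2 yeast, mf-Lon gives detectable degradation only when adenine becomes limiting and growth slows. Your proposed culture would probably retain its Fum1 despite the ADH1 promoter, so build the schedule around a shift to low adenine.

1. Prepare medium with 0.67% yeast nitrogen base without amino acids, 2% glucose, 380 mg/L leucine, 76 mg/L of each other standard amino acid, 76 mg/L uracil and 7.6 mg/L para-aminobenzoic acid.
2. Add 50 mg/L adenine, which holds degradation off, and grow cells at 30°C and 180 rpm to OD600 1.2–1.5. Grow protease-free, degron-free and tagged GFP reporter strains alongside. Save uninduced samples.
3. Wash the cells and resuspend them at about OD600 3 in the same medium with 1% glucose and 0–2 mg/L adenine. This is the step that decides success. Keep one portion in high adenine as an uninduced control.
4. Expect loss after 2–3 hours and plan to harvest at about 4 hours. Sample hourly on the first run, because the adenine dependence rests mainly on reporter imaging and Fum1 may have its own timing.
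5. Let the cells redden, and confirm that the reporter has dimmed before collecting them. The vacuolar pigment will fluoresce in the mCherry channel. Harvest all controls together, since untagged mitochondrial GFP gets brighter during induction.
6. Isolate mitochondria, treat them with proteinase K and blot for Fum1. In total lysate, the cytosolic pool could conceal a successful depletion.

For the metabolite work, consider replacing the PIM1 coding sequence with the targeted protease. That version is less efficient but gentler, whereas ADH1-driven expression alters nucleoids and mildly impairs respiratory growth. Either way, put a protease-only strain through the identical shift, because Cox2 and mitochondrial DNA levels can change without any tagged target.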